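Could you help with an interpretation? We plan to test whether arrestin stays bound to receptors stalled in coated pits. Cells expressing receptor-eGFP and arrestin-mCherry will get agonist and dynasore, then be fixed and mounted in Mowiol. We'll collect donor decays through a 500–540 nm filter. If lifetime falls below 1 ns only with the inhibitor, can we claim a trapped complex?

Acceptor bleed-through is the familiar objection, but your filter excludes mCherry's red emission.

However, your effect would appear exactly where an extra chemical is present. Filters select by colour, so anything emitting within the band is accepted as signal. Plant physiologists face this in frozen leaves, where photosystem II light reaches the photosystem I channel and passes for transferred energy. Your intruding source would be the inhibitor, whose rapid decay could pass for arrestin binding.

You couldn't make the claim yet. Dynasore emits green and red light, and fixation, permeabilisation, borohydride and rinsing can all fail to remove it. Dispersed in the mountant, it can lower apparent eGFP lifetime from about 2.0 to 0.7 ns. Its contribution relative to eGFP varies between cells, which defeats correction by a treated donor reference.

Start by imaging fully processed cell-free, untransfected and donor-only wells, with drug and vehicle. If drug light dominates, use dominant-negative dynamin instead. Then excite the donor with polarised light and measure acceptor anisotropy. Genuine transfer should lower it, while a rise alongside a short lifetime probably means artefact.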